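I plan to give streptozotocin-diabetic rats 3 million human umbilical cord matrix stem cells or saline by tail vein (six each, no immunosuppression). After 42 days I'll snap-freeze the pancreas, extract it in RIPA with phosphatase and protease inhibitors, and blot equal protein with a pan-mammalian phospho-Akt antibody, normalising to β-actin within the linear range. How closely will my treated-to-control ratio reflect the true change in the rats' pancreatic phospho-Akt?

Your antibody will recognise human as well as rat phospho-Akt, so the first question is how much human material could be in the lysate. A rat pancreas contains very roughly half a billion to a billion cells. Even if all 3 million injected cells settled there, they would make up less than about one percent. In practice, most lodge in the lungs and are cleared within days, particularly without immunosuppression. Shifting your ratio by even ten percent would require substantial engraftment and expansion, which is very unlikely at day 42.

The tissue itself deserves more thought. RIPA extraction works most easily on cultured cells, which can be chilled instantly and contain few digestive enzymes, whereas pancreas is packed with proteases. However, these are mostly stored as inactive zymogens, and snap-freezing followed by cold extraction with inhibitors normally controls them. Freeze each pancreas promptly, homogenise it without prior thawing, and denature aliquots soon afterwards. Degradation severe enough to distort the comparison would usually show as weakened or fragmented Akt and actin bands.

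Normalisation also assumes that actin per unit protein is similar between groups. Diabetes alters acinar enzyme content, so successful treatment could shift this somewhat. Both groups are diabetic, though, and I would expect any difference to be modest beside something like a twofold phospho-Akt change. A total-protein stain on the same membrane would reveal it.

Your ratio should therefore track the true change in rat pancreatic phospho-Akt reasonably closely, within ordinary blot precision of roughly 20–30 percent, with a negligible human contribution. Keep feeding status at collection consistent, since Akt responds quickly to insulin. The result will describe the whole, predominantly acinar pancreas rather than the islets, and you would need a total Akt blot to distinguish greater phosphorylation from more Akt protein.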